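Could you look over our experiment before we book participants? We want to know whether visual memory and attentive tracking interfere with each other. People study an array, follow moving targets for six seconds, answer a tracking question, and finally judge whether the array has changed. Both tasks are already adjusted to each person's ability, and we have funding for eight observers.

Change the timeline before booking anyone. With tracking enclosed in the retention period, memory may bear the whole cost, making tracking seem immune. Your difficulty adjustment and answer order do not prevent this.

Present the array and target cues at the same moment. After the motion, put up both probes together, and only then request one randomly selected judgement. Compare each task's log odds of success with single-task blocks using identical displays. Evidence for this approach is limited, so check whether all eight observers show losses in the same direction.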